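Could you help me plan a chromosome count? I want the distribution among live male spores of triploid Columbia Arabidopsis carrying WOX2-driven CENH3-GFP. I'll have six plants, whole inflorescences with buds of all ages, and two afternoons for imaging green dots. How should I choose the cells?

You're reading one colour across a developmental series, and native colour that changes over time gets confused with the target. Bacteria can lighten wood hydrolysate, for example, so fading medium masks their growth in optical density readings.

Your fading background is a green autofluorescent dot that meiocytes, tetrads and young microspores can have even without a transgene. It resembles a centromere and persists until the mid-uninucleate stage. As WOX2 labelling comes later, young spores could add a false peak at one chromosome.

Choose enlarged, vacuolate, late uninucleate microspores, with reporter dots visible in one decondensed nucleus. Not all labs get the same results, so verify the timing against nontransgenic buds at matching settings. Count whole-nucleus stacks in three replicates of at least 100 spores, expecting a peak at seven or eight.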